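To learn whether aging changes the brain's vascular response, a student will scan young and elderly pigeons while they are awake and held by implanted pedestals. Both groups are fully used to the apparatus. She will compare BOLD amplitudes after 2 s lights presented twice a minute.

Give 0.2 ml of water with every light, after overnight restriction approved for both ages, and restore access afterward.

1. Why reward birds that have no task? Otherwise they doze, and unequal sleepiness could masquerade as aging. Support is observational, so check their eyes.
2. Will sipping blur the images? Firm skull fixation keeps displacement negligible, even with the jaw free.
3. How should she handle reward activity? She should compare jaw recordings between groups and analyze the entopallium, which is primary visual tissue. Any age difference still concerns light and water together.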